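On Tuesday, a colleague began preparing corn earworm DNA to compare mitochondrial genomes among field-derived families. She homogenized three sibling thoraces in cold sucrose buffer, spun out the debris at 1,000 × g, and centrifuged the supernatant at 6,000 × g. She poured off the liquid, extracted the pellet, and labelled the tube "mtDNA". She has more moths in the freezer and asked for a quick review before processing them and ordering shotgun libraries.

The fraction she wanted was probably the liquid she poured away. Moth thorax leaves considerable nuclear DNA in suspension at 1,000 × g, and much of it sediments at 6,000 × g. Her extract is therefore unlikely to beat total DNA. It could even be severalfold worse, although the evidence for that is weak.

She should start again, saving a little homogenate. After clearing, she should spin four portions at 2,000, 4,000, 6,000 and 8,000 × g, then **transfer each supernatant and spin it at 13,000 × g**. Every run should last 10 minutes at 4 °C. The range matters because the best cut may shift between species.

Next she should measure one mitochondrial and one single-copy nuclear target by qPCR in the homogenate, all pellets and Tuesday's extract. Nuclear Ct minus mitochondrial Ct gives ΔCt, and each cycle above the homogenate's ΔCt represents a doubling of enrichment. The remaining families should get the setting whose final pellet scores highest while still supplying a library. A small sequencing run should confirm the benefit before she orders the rest.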